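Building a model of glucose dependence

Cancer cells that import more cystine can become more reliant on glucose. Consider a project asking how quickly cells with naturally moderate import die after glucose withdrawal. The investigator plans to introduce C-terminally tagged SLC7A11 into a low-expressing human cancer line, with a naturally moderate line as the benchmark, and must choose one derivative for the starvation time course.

The time course represents moderate import only if the derivative actually achieves it. Although band strength roughly reflects uptake in unmodified lines, such engineered cells can need more SLC7A11 than the benchmark for similar transport. An equal band therefore risks understating glucose dependence.

Prepare several expression levels, including some above the benchmark's. Before withdrawing glucose, measure [14C]cystine uptake per microgram of protein in derivatives, parent and benchmark, verifying specificity with erastin. Build the starvation experiment around the derivative with the benchmark's uptake, and accept a stronger band if one comes with it.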